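A pure phosphopeptide eluate is easily mistaken for a complete one. Peptides carrying tandem mass tags can slip through iron-chelate tips that retain unlabelled peptides, although their phosphates are untouched. Purity and reporter ratios still look normal.

Tags can also add an interaction. Inactive Parkin barely gathers on damaged mitochondria, yet does so visibly when fused to dimeric GST, probably because each docked molecule brings a partner. In both cases, labelling changes what a molecule binds.

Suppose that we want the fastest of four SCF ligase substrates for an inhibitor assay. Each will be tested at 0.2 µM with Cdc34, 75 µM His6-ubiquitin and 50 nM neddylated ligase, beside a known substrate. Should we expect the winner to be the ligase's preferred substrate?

Here too, a labelled molecule represents the native one, and its extra residues may hinder some contacts while sparing others. Ubiquitin is the carrier, and the control reassures as falsely as the pure eluate. Unlike Parkin's, the known error is downward, so we could discard our best substrate.

The winner may not be the preferred one. His6 on ubiquitin can strongly suppress modification of one substrate and leave another unaffected, though how often is unknown.

1. Run all four with 75 µM untagged ubiquitin.
2. Sample at 0, 2, 5, 15, 45 and 90 minutes, and blot for each substrate.
3. Rank by the initial ligase-dependent loss of the unmodified band.
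4. Retest any weak His6 result with both ubiquitins side by side.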